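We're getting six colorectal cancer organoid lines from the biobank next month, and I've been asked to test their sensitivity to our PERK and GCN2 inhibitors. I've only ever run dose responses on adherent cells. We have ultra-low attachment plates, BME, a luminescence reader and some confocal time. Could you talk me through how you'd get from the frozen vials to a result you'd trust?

I'd spend the first month expanding and banking, then run a pilot and three independent ATP-based dose responses, backed by evidence that each inhibitor hits its target. Allow about ten weeks.

- Thaw quickly into BME domes using the biobank's medium, with 10 µM Y-27632 for the first two or three days. Split roughly weekly, test for mycoplasma and freeze at least five early vials per line. Ask for TP53 status, as mutant lines may escape killing by GCN2 inhibition.
- For assays, digest with TrypLE, pass through a 70 µm strainer and seed 1,000 to 2,000 cells per well in 100 µL of cold medium with 5% BME in your 96-well low attachment plates. Fill the edges with PBS. Pilot three densities, choosing one that is still growing at the endpoint.
- After three days, wash out any Y-27632, which can mask killing by GCN2 inhibition. This may not hold for every line or drug, so pilot vehicle and inhibitor with and without it, checking that withdrawal is tolerated.
- Dose using nine threefold dilutions from 10 µM in triplicate. Keep DMSO constant at about 0.1%, and include cell-free blanks and 2 µM staurosporine.
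- After five days, add an equal volume of CellTiter-Glo 3D, shake for five minutes, wait 25 and read in white plates. Read a spare plate on dosing day too, so slow growth doesn't masquerade as resistance.

Small or hollow organoids may be under little stress, whereas compact spheres can depend on GCN2 in their cores even in rich medium. Run the curves with and without a stressor, using thapsigargin or tunicamycin for PERK, and halofuginone or amino acid limitation for GCN2. Treat the stressed curves as exploratory and compare with stressor alone, since GCN2 inhibition may either kill or protect glutamine-starved cells. Titrate each stressor to cost no more than about 20% viability, and confirm by western blot that your inhibitor blocks ATF4 induction at four to six hours. Check several doses, because some of these inhibitors paradoxically activate GCN2.

I'd trust a result with control CVs below 20%, IC50s within about threefold across passages, and agreement from a chemically unrelated inhibitor or knockdown. Use the confocal with Hoechst and propidium iodide at a few doses to distinguish death from arrest, scoring core and rim separately. If a line grows badly in suspension, use 5 to 10 µL domes, ideally switching all six so that they stay comparable.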